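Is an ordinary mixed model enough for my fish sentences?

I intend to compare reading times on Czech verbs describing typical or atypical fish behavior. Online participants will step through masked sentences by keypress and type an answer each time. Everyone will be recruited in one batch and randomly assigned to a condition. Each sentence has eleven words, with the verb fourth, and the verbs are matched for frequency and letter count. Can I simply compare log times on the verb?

Yes. Trouble arises in online Czech tasks like yours when a short-sentence group serves as the baseline for lengthened sentences, whose readers spend about a quarter less time on the very same words. Your sentences all have eleven words, the verb stays in place, and both groups are randomized from one batch. Neither length nor testing period separates your conditions.

Fit log(time) ~ typicality + (1 | participant) + (1 | item), adding an item slope for typicality if the data support it, and report the contrast with its confidence interval. Go ahead as planned.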